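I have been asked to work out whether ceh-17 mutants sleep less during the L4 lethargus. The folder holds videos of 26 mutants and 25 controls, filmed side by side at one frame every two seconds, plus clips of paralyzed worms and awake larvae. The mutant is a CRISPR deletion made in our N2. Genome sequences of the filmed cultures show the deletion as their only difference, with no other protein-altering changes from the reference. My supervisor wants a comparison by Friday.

My first thought is to check where this mutant came from. The stock-center ceh-17(np1) strain also carries fln-2(ot611), and that allele or another background variant hides a quiescence deficit that emerges after outcrossing. With that stock, I would have to genotype and backcross before trusting a normal total.

These worms have a different history. The deletion was made in the control strain, and the sequences show matched backgrounds with fln-2 intact. Crossing has nothing to remove, so I will compare the two groups directly.

1. I will subtract consecutive images and call a frame quiescent when the change is below 1% of body size. The paralyzed and awake clips will tell me whether that cutoff suits our camera.
2. I will divide quiescent frames by all frames in ten-minute windows, and mark the start and end of lethargus by the same rule for every worm.
3. I will label quiescent runs longer than six seconds as sleep bouts and everything else as motion bouts.
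4. I will compare quiescent fraction, lethargus length, bout durations and transition counts, giving differences with confidence intervals and treating each animal as a replicate.
5. I will model sleep bout duration from preceding motion duration, genotype and their interaction, with a random effect for animal. This asks whether mutants still sleep longer after longer activity.
6. I will inspect movement outside lethargus, so that I do not mistake sluggishness for sleep.

If the mutants sleep less, I can report that as an effect of the deletion. If they match the controls within a narrow interval, that is informative too. I will phrase the conclusion in terms of the gene, since ceh-17 is expressed in SIA neurons as well as ALA. The existing videos are enough for Friday.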